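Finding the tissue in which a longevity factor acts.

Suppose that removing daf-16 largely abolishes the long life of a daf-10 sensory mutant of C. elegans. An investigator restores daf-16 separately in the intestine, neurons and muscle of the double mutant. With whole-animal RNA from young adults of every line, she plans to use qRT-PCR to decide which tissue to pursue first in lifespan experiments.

Ranking tissues requires markers that respond in the original mutant. Young daf-10 adults leave sod-3 and mtl-1 uninduced, so these reporters could make successful restoration look ineffective. Their signature consists mainly of lowered DAF-16-repressed genes.

Measure dod-24, dod-17 and C32H11.4 alongside induced candidates, averaging −ΔΔCt separately by direction. These genes also answer to DAF-12, so establish their specificity genetically: the daf-10 effect must shrink significantly in a daf-16 null background. Then prioritize tissues by how well they restore the validated changes, and let lifespan assays establish function.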